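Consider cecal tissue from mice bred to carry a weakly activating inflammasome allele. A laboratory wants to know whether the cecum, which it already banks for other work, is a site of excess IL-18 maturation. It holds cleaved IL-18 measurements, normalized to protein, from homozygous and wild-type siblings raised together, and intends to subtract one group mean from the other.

Let B represent microbially induced IL-18 and M the mutation's independent output. Wild types yield approximately B. Mutants yield B + M − R, where R represents any overlap between the two drives. Subtraction leaves M − R, easily lost in the variability of a large B, even among siblings.

Germ-free rearing pushes B, and therefore R, toward zero, exposing M. Accordingly, measure both genotypes germ-free and colonized, and test (germ-free difference) − (colonized difference).

This model is illustrative, and extends thin evidence from ileum and colon. Check that wild-type cecal IL-18 falls sharply without microbes.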